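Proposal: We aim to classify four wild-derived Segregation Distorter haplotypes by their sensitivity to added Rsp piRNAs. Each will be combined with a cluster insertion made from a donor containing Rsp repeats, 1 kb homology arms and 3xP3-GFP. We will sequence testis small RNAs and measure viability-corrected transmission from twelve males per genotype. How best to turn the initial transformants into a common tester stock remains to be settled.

Review: Every classification will depend on one allele, in which a vigorous promoter sits amid normally heterochromatic sequence. Imposing that kind of transcription on a cluster may yield RNAs of the right sequence that never reach the place where they act. If the GFP cassette has this effect, sensitive haplotypes will be labelled resistant, and the sequencing will seem to vouch for the label.

Although the mechanism is speculative and the precedent is a single construct, overexpression does not rule out masking by a marker. Make the tester marker-free. Add loxP sites around 3xP3-GFP, expose validated insertions to Cre, and found the stock from GFP-negative chromosomes after removing Cre. Confirm cassette loss and intact repeats by PCR. Keep parental and marked chromosomes as matched comparisons. Call a haplotype unresponsive only against the excised allele, at that dose, and check whether it depletes Rsp piRNAs at all.

Then see whether elevating RNAs from native Rsp sorts the haplotypes similarly. If you use Kipferl loss, accept its agreement only for genotypes in which replicated testis sequencing confirms that the small RNAs actually increase.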